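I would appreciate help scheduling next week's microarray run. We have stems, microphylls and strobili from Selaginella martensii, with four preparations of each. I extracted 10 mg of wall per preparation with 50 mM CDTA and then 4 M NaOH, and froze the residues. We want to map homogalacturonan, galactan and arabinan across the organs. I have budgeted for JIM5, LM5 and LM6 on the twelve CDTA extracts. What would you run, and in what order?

Each spot reflects what a solvent freed from the wall, and in spikemosses it is mainly NaOH that frees pectin epitopes. Your budget therefore probably covers the weaker extracts.

1. Move all three antibodies to the twelve NaOH extracts first. Do not exclude JIM5 on account of de-esterification, because it still detects homogalacturonan after 4 M NaOH. Add LM19 to check for unesterified material it misses.
2. Probe CDTA too, at least for a pilot from each organ. The pattern is firmly supported in just one species, so confirm it in yours.
3. For each antibody, calculate NaOH / (CDTA + NaOH) from unsaturated spots matched for starting wall mass. Stop probing an extract only if it consistently adds almost nothing.
4. Challenge unexpected spots with increasing amounts of the appropriate enzyme, looking for a decline against buffer controls.
5. If an organ appears low in pectin, measure sugars in its starting wall, both extracts and frozen residue.

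Present the map as semi-quantitative, and draw no conclusions about native esterification from the NaOH spots.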